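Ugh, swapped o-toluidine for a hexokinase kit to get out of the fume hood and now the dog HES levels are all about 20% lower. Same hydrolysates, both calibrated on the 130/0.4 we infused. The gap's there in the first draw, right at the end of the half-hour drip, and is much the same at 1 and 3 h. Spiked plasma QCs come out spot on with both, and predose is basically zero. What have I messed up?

Probably nothing. My best bet is that the starch in the dogs no longer matches the bag. Hexokinase sees essentially only unsubstituted glucose, while o-toluidine also responds to hydroxyethylated sugars. Amylase and renal clearance leave more heavily substituted starch circulating, which reads low against bag material, and spiked QCs can't show that. A rise from 40% to 52% substituted glucose units is enough to read 20% low.

Both processes run throughout the drip, so most of the shift can be over by the first draw, leaving a fairly steady gap afterwards. The exact size and timing in dogs are less certain, so rule out two handling problems:

- If the standards and QCs were remade for the kit, they may share a stock error or a different hydrolysis yield, so they agree with each other but not with the older dog hydrolysates. Make them independently from the bag and hydrolyse everything together.
- The dog tubes may have had an uncounted neutralisation or dilution step between assays, or still be acidic, which troubles hexokinase far more than o-toluidine. Adding one volume of base to four of sample gives exactly 20% low. Check the pH and volume arithmetic.

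To separate these, freshly hydrolyse a few end-of-infusion and 3 h plasmas with one set of standards and QCs. Spike the QCs into ice-cold blank plasma and process them at once. Neutralise everything identically and run both methods that day. In the kit, also run each dog hydrolysate at an extra twofold dilution and with a known glucose spike.

If the gap vanishes, it was calibration or handling. If dilution raises the corrected result or spike recovery is low, fix the neutralisation, dilute further and let the reaction reach its endpoint. If the gap persists with good recovery and the QCs still agree, substitution is the likely explanation.

In that case, keep o-toluidine for every time point, including the peak, or have a subset checked by LC-MS before switching. Don't pool the two methods, rescale on the first draw or simply multiply by 1.25, since the ratio may differ between dogs and at later times.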